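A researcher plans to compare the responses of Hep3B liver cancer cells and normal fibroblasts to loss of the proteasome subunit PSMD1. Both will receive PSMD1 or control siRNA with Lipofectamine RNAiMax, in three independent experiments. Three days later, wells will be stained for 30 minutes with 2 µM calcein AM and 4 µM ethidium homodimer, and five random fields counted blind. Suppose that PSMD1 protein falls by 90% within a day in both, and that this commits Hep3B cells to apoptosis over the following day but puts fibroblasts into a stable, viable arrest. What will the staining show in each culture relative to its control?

Calcein reports esterase activity in intact cells, and ethidium homodimer enters only after the membrane fails, so the timing of this snapshot matters. Could day three be too early to reveal fibroblast death? That would require the fibroblasts to be dying slowly, whereas here they lose PSMD1 as quickly as Hep3B and enter a stable, viable arrest. There is no delayed death to miss. Hep3B cells are committed by about day two, leaving roughly another day for many to lose membrane integrity.

The Hep3B knockdown wells will therefore contain far fewer green cells and a much higher proportion of red nuclei than their controls. Some cells will be shrunken or rounded but still green because they are earlier in apoptosis, and some dead cells will have detached.

The fibroblast knockdown wells will be almost entirely green, with a low red fraction similar to their controls. They will have fewer cells per field because the control cells kept dividing. The staining will show killing in Hep3B and a sparser but living fibroblast culture.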